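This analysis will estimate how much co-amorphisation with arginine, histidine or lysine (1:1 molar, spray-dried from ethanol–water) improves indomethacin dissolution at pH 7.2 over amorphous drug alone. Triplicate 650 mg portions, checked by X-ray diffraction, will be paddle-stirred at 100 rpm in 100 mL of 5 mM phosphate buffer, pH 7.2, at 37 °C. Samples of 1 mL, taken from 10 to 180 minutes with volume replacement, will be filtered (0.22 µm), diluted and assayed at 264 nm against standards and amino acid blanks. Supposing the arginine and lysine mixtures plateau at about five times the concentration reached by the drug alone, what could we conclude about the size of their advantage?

The meaning of a fivefold ratio depends on what limits each plateau. One possible limit is the amount of drug supplied. At 1:1 molar composition, 650 mg contains about 437 mg of indomethacin with arginine and 461 mg with lysine. Complete dissolution in 100 mL therefore gives 4.4 and 4.6 mg/mL, or 12 to 13 mM, and neither mixture can read higher however soluble it is.

Another is the buffer. Indomethacin has a pKa near 4.5, so almost every molecule dissolving at pH 7.2 releases a proton. The drug-only portion represents 18 mM of acid, whereas 5 mM phosphate offers only about 2.5 to 3 mM of proton-accepting base. As this is consumed, the pH falls, and solubility drops nearly tenfold per pH unit. As a rough estimate, dissolution will stall around pH 6 at 2 to 3 mM, or 0.7 to 1.1 mg/mL. Arginine and lysine supply an equivalent of base and largely escape this limit, while the much more weakly basic histidine offers less protection.

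Five times the estimated drug-only plateau is about 4.5 mg/mL, which matches complete dissolution of the mixtures. These two limits are thus large enough to account for the entire ratio.

The result would show that the mixtures dissolve more fully in this weak buffer, but it would not establish the size of their advantage at pH 7.2. Most likely the mixtures ran out of solid while the drug alone ran out of buffer. Fivefold is not even a safe lower bound, since the reference would dissolve much further at a maintained pH 7.2, and the matching plateaus cannot rank arginine against lysine. The final pH and percentage dissolved should be checked, and the comparison repeated with a pH-stat or much stronger buffer of verified pH, using excess solid for attainable concentrations, or equal drug doses and earlier sampling for rates.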